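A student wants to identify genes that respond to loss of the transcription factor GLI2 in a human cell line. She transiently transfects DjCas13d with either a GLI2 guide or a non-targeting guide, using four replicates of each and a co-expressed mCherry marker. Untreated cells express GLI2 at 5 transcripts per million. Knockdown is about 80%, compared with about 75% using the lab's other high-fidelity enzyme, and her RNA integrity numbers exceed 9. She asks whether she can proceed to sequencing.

**1. When would the choice of enzyme threaten an experiment like this?**

It would matter with an abundant target, particularly one in the top 5% of transcripts. Plentiful target activates many Cas13d molecules, which then cut bystander RNAs. DjCas13d can then alter hundreds of genes without visible rRNA damage, so hfCas13d, which usually gives similar knockdown with far fewer changes, is preferable.

**2. Does that concern apply here?**

No. At 5 transcripts per million, GLI2 is weakly expressed and offers little RNA to activate the enzyme. Either variant is acceptable for such a target. It is the low abundance that supports this decision, rather than her integrity numbers or her small knockdown advantage.

**3. What should she do next?**

She should keep DjCas13d, sequence both groups, and run the usual differential expression analysis of targeting against non-targeting samples. She can then validate important hits as she normally would. Findings on these enzymes vary between labs and no exact safe cutoff exists, so it is sensible to check in passing that her mCherry signal is similar with both guides.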